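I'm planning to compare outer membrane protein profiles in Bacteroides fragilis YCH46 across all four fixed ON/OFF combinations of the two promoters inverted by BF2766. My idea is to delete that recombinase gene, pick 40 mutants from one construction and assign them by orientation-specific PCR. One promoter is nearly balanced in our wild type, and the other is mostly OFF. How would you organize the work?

In YCH46, this deletion freezes both promoters and can give you just one combination. First type a few mutants from each of several independent lineages. For combinations still missing, return BF2766 to one mutant on a replicating, nonintegrating plasmid, and select until PCR shows both orientations of each promoter. Passage separate cultures without antibiotic, then type about 30 sensitive colonies. This yields all four in YCH46, though it isn't known to beat other routes. Restreak, and use clones that lack both plasmid and gene and keep their orientations after passage.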